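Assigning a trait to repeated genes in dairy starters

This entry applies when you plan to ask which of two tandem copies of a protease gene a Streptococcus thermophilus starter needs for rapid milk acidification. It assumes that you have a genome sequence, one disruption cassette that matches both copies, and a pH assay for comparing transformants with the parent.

1. Take about twelve colonies from several independent transformations, so that the answer does not rest on siblings.

2. Identify the disrupted copy in each by copy-specific PCR before measuring pH. Colony numbers cannot replace this step. In a pneumococcal duplication with a heavily transcribed junction, all transformants can carry first-copy insertions and retain the trait. That unexplained bias may or may not occur in a starter, so normal acidification by unmapped clones cannot demonstrate redundancy.

3. Amplify the junction, using the parent as the control throughout. Reject junction losses and double insertions, because neither tests one copy within an intact duplication.

4. If a required mutant is missing, try a homology arm unique to its position. This approach is not validated and cannot overcome a toxic insertion. GFP reporters comparing no promoter, the native promoter and the junction plus promoter offer indirect evidence about the second copy.

5. Assay independent clones of each mapped class. Compare the copies directly when both classes exist, and otherwise report only on the copy you disrupted.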